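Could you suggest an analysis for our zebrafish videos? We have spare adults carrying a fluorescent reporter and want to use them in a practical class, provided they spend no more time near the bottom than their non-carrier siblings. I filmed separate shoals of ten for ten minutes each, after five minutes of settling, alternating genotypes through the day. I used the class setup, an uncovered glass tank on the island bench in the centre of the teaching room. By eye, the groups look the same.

An ordinary comparison between the two groups will answer this. Similar depths can mislead when fish are filmed in a sheltered chamber, because enclosure can suppress bottom-dwelling that would appear in an open room. Your tank already stood uncovered in the middle of the room, exactly where the students will use it. There was no shelter to hide that response, so go ahead with the recordings you have.

1. Decide how much extra time at the bottom would interfere with the practical before you score anything.
2. With genotype labels hidden, count the fish in the top, middle and bottom thirds at regular intervals.
3. Average those proportions within each shoal. Fish swimming together influence one another, so the shoal is your replicate.
4. Estimate the carrier minus non-carrier difference in bottom occupancy, with a 95% confidence interval.

If the upper limit falls below your threshold, use the carriers and record that they showed no meaningful increase under classroom conditions. If the interval is too wide to decide, film more shoals in the same way.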